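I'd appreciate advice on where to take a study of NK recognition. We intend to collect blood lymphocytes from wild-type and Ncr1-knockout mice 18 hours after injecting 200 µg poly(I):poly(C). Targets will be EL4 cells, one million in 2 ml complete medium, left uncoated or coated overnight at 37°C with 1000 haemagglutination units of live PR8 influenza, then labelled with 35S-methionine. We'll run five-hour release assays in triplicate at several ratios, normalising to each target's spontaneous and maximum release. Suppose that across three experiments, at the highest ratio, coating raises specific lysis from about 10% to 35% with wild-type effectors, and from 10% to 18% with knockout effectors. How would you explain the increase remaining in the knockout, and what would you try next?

The remaining increase most likely reflects Ncr1-independent killing of virus-coated cells. Coating adds 25 percentage points with wild-type effectors and 8 with knockout effectors, so roughly two-thirds of the increase at this ratio depends on Ncr1. I'd next identify the cells and receptors responsible for the rest.

Live virus could make some EL4 cells die unaided, but that release is measured in the coated targets' own spontaneous wells and subtracted. The extra 8 points therefore require effectors, and both genotypes face the same targets.

Several routes could supply them. Viral haemagglutinin can bind sialic acids on other NK surface proteins, improving contact or engaging activating receptors. Overnight exposure could also induce stress ligands or weaken inhibition through MHC class I. Blood lymphocytes are a mixture, so other cells activated by poly(I):poly(C) might contribute.

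Start by comparing purified NK cells with NK-depleted lymphocytes from the knockout. If the increase follows the NK cells, stain coated and uncoated targets for MHC class I and for NKG2D and DNAM-1 ligands, then block the corresponding receptors where the ligands change. In parallel, block haemagglutinin on the targets, using Fab or F(ab')2 fragments to avoid antibody-dependent killing. If that brings knockout lysis back to about 10%, pursue a second haemagglutinin-binding partner on NK cells.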